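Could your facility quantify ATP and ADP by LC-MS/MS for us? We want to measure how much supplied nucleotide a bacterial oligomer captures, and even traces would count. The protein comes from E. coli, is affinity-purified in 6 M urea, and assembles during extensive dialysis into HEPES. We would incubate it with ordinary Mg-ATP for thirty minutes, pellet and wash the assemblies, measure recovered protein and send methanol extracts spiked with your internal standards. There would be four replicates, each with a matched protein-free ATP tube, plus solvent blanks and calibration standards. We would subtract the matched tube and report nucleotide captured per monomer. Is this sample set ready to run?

What could put nucleotide in these pellets? I see three routes: real capture, leftover incubation liquid, and nucleotide that arrived with the protein. Washing should reduce leftover liquid, and the matched tube covers ATP stuck to plastic. The internal standards should handle ion suppression.

Does the protein change the ATP during incubation? It might hydrolyze some, or a contaminating ATPase might. Measuring ADP as well covers most of that. Washing could strip weakly bound nucleotide, but that only limits the claim to stable capture.

Could the protein already hold nucleotide from E. coli? My first thought is that urea and dialysis would remove it. But 6 M urea does not unfold every protein or dissolve every oligomer. This protein also assembles as the urea leaves. It could close around any nucleotide that remains and shield it from dialysis. Methanol would then release it.

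Would the planned controls reveal that? No, because none contains protein. Bacterial ATP and ADP have the same masses as the supplied ATP and its product. They would survive the subtraction and count as capture in all four replicates. I can't say carryover is likely, but it is plausible, and even traces count here.

Would subtracting untreated protein be enough? Not quite. Supplied nucleotide could replace resident nucleotide without changing the total. I need to tell the two apart by mass.

So I wouldn't run the set yet. I would incubate with isotope-labeled ATP, labeled in the adenosine so its ADP keeps the tag, and distinct in mass from our internal standards. I would also process the same protein batch without added ATP. Then report labeled ATP plus labeled ADP per monomer, after your matched subtraction.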